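A molecule can keep its key part and still underperform once the neighbouring parts are gone. Today's reading was on alpha-1-antitrypsin. In one variant, a fucose sugar helps the protein capture elastase. Clipping the tips off its sugar chains, to simplify mass spectra, erases that advantage although the fucose stays put. It probably works by positioning those tips. I take from this that pruning can remove help I never knew about.

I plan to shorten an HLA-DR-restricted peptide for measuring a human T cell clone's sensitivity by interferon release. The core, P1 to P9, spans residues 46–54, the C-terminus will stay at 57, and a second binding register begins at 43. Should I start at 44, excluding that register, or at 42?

Starting at 44 keeps the famous part and discards its surroundings, which risks understating an interaction. My core corresponds to the fucose, and residues 42 and 43 to the tips, though only by analogy. I could end up calling a sensitive clone mediocre.

In mouse class II, native residues at P-4 and P-3 can add severalfold potency, probably by steadying binding, and glycines restore only part. That evidence is narrow, so for HLA-DR it's a suspicion. Still, evicting the rival register could cost more than it saves. I'll start at 42, which is P-4, and titrate against the parent and versions starting at 43 and 44. I'll go shorter only if both EC50 and maximum hold on repetition.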